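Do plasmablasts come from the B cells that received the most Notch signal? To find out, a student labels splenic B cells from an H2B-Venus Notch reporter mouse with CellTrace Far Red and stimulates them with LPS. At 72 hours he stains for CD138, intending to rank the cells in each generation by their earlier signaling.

Each cell's brightness reflects what its founder carried, dilution by division, and any synthesis or loss since. Dilution alone is an unsafe reading: within one generation, expect more dim cells as CD138 rises. About half of marginal zone cells also start dim despite high Hes1, and appear readier to differentiate. Compare dim fractions across CD138 bins within one division peak, and measure Hes1 in bright and dim cells before calling either unsignaled. The evidence is correlative, so culture bright and dim founders separately to distinguish starting dim from losing Venus.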